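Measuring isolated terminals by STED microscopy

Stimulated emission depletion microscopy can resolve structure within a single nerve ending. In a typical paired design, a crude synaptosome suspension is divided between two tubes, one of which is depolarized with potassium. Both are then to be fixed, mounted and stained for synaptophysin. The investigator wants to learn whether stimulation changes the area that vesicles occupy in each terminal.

Formaldehyde clumps suspended synaptosomes, even with brief, cold fixation and quenching, so several terminals may be measured as one. Use 2–2.5 mM ethylene glycol bis(succinimidyl succinate), or EGS, in PBS for 10 minutes, followed by 50 mM glycine. Given an hour on polylysine-coated glass, the negatively charged particles attach without centrifugation or crosslinking to the surface. Aggregates also form before fixation, so handle both tubes promptly and pellet sparingly. Before interpreting areas, mix separately dyed aliquots and process them identically. Objects carrying both dyes suggest aggregation.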